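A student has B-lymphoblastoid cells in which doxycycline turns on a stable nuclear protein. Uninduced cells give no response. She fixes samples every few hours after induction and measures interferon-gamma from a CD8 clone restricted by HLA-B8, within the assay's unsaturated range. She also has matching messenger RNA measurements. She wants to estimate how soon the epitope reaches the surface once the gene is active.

The observed delay is the sum of the times needed for transcription, antigen supply, and processing and export. For class II epitopes drawn slowly from accumulated nuclear protein, the supply term can last days, so measuring replenishment requires stripping cells that already present.

This clone is restricted by HLA-B8, a class I molecule fed largely by newly synthesised protein. No large pool has to accumulate first, and the induction series answers her question. She should subtract the uninduced background and calculate delay = time of first recognition − time of first messenger RNA rise, with precision limited by sampling and assay sensitivity.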